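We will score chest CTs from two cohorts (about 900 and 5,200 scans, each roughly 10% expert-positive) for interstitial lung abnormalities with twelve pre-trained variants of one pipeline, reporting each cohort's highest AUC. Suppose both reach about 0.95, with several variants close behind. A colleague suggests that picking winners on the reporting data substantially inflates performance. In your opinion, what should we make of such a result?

The winner is chosen on the same scans that supply its reported AUC, so your colleague is right about the direction of the bias. Its size depends on how noisy the AUCs are and how independently that noise varies among the candidates.

The cohorts contain about 90 and 520 positive scans. At an AUC near 0.95, that gives standard errors of roughly 0.015 and 0.007. Picking the best of twelve equally good models with independent errors would add about 1.6 standard errors on average, or roughly 0.025 and 0.01. Variants of one pipeline, however, tend to get the same scans right and wrong, so the likely inflation is nearer 0.01 in the smaller cohort and 0.005 in the larger. The models are already trained, so that single choice is the only fitting to these data.

The pattern of results is also reassuring. Several variants sit close behind the winner, so the conclusion does not depend on one lucky model, and the larger cohort, with little room for chance, gives the same figure.

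I would accept that the pipeline discriminates expert-identified interstitial lung abnormalities very well in both cohorts, with an AUC of roughly 0.94 to 0.95 after allowing for selection. Report all twelve AUCs with confidence intervals and state how the best was chosen. The order of the leading variants may be down to chance, but their performance is not substantially inflated.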